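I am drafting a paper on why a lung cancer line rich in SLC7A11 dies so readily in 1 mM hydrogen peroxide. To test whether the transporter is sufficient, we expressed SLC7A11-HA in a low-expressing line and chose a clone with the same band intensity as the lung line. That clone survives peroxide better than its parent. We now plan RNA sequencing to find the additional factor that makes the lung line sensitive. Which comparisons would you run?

First measure whether your clone imports as much cystine as the lung line, because the case for an additional factor depends on it. Equal bands tend to leave an engineered line with lower transport. Ectopic SLC7A11 probably competes with resident transporters for the SLC3A2 that brings it to the surface, and your blot also detects protein left inside. At your peroxide dose, uptake near five times baseline can be protective, whereas about nine times can promote death. Undershooting could explain your whole result.

1. Plate parent, clone and lung line in 12-well plates. Supply 5 µM cystine with 0.04 µCi of [14C]cystine per well, stop while accumulation is still linear, and include erastin wells for specificity. Leave peroxide out, as it stimulates uptake, and avoid depleting intracellular glutamate, which suppresses it.

2. Subtract background, divide by cell number, and express each value relative to the parent. The lung line's value is your target. For a high expresser, something near tenfold is plausible.

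3. If the clone falls short, derive more, including some with distinctly heavier bands than the lung line. Call a clone high only when its uptake reaches the target.

4. Plot uptake per milligram of protein against normalised band intensity to see your own deficit. There is no established conversion, since the evidence comes from a handful of C-terminally tagged lines and the mechanism remains a proposal. Should the paper need an explanation, quantify surface SLC7A11 and try SLC3A2 co-expression.

5. Repeat the peroxide challenge with the uptake-matched clone beside the lung line. Glucose withdrawal is a poor substitute, because moderate and high importers are both vulnerable.

6. Decide on sequencing afterwards. If the matched clone now dies like the lung line, you may need no second factor. If it remains protected, compare those two lines, with the parent as a control.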